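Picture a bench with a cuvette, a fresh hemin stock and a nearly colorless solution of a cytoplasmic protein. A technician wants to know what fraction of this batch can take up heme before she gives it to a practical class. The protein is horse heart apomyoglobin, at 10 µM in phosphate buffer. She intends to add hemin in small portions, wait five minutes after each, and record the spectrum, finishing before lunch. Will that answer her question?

The word to notice is apomyoglobin. This protein takes up ferric hemin promptly, within seconds to minutes, and forms metmyoglobin with a sharp Soret band near 409 nm. Her schedule is fine.

You would be more cautious with a suspected carrier such as a TANGO2-family protein. There the band can take over four hours to emerge, and you would first compare samples with and without 5 mM DTT over six hours in the dark. Myoglobin needs neither that wait nor a reductant to bind.

So let her run the ordinary titration. She adds hemin in 1 µM steps up to about 20 µM, making the same additions to a buffer reference, and plots the Soret difference against hemin concentration. The plot should climb steeply and then flatten when the pockets are full. She draws a line through each portion and reads the concentration where they cross. Because myoglobin holds one heme very tightly, dividing that concentration by the protein concentration gives the fraction able to bind. She can keep her lunch plans.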